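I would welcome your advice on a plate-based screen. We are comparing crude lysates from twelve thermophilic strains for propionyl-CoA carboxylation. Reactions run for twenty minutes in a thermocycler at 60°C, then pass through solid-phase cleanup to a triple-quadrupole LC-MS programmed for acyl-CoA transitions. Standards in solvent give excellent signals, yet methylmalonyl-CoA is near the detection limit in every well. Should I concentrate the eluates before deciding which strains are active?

Change the analyte to free methylmalonate first. Your transitions report intact CoA esters, and hot lysate can cleave the product almost as soon as it forms. No further metabolism is needed, so adding succinyl-CoA to the panel may not help.

1. Supply 40 mM [¹³C]bicarbonate and quench wells at 0, 5 and 10 minutes. Include wells lacking ATP and wells lacking propionyl-CoA.
2. Skip the cleanup, which may discard the acid. Evaporate under nitrogen, and never heat acidified samples.
3. Add MTBSTFA and dry acetonitrile in equal parts, hold at 70°C for 30 minutes, and inject on a GC-MS.
4. Locate methylmalonate and isomeric succinate with standards. Correct methylmalonate's m/z 290 signal for natural abundance, about 24% of m/z 289. Call a strain active when the excess grows only in complete reactions.

Experience with this approach is limited, so also spike each lysate with methylmalonyl-CoA at 60°C and measure its half-life. With k = 0.693/half-life, steady production leaves a fraction (1 − exp(−kt))/(kt) intact. A one-minute half-life would hide over nine-tenths of your product. Ranking strains additionally requires calibrated recovery and accounting for surviving ester and downstream products.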